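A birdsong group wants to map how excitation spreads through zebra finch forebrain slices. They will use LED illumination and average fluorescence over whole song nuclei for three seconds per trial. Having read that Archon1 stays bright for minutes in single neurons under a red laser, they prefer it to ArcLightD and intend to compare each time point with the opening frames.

**1. Will Archon1 give the flatter baseline?**

Not necessarily. Expect dim recordings that may lose several percent per trial, possibly more than with ArcLightD.

**2. Why doesn't its reputation transfer?**

That reputation describes laser-lit cells. LEDs excite Archon1 weakly, and a regional average includes everything that fluoresces. Fading autofluorescence is a plausible but untested cause.

**3. How should the group decide?**

Evidence is thin, so they should record matched unstimulated trials with each indicator in finch tissue. They should compare 100 × (F_start − F_end) / F_start before filtering, alongside resting brightness and absolute loss.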